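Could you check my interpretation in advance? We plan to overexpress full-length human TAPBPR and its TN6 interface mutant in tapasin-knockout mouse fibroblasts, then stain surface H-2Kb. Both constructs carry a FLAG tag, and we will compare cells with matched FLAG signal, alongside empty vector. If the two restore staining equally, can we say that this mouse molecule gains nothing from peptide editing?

Most people would ask about unequal expression, but matching FLAG covers that. My concern is that an impaired protein is standing in for a missing one. Impairment can leave enough function to matter when a system is driven hard. Fibroblasts whose p53 is restrained by large T protein still induce its target genes after severe DNA damage, probably because enough p53 gets activated. Your abundant mutant might similarly lift the baseline and make editing seem irrelevant.

With HLA-A\*02:01, full-length TN6 rescues despite failing to bind folded MHC-I, probably by assisting nascent molecules. For H-2Kb that is only a suspicion. Test both proteins again with their luminal domains on the HLA-G transmembrane domain, which permits surface delivery. To report on editing, wild type should rescue while TN6 falls to vector level. If neither rescues, measure peptide exchange with purified proteins.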